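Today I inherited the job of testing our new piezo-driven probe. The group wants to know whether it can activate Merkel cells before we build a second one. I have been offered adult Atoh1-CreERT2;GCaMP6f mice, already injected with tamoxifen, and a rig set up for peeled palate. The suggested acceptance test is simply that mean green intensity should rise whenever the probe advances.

What would a rise prove? I could exclude movement by registering frames, but I still wouldn't know whose calcium I was seeing. This driver can mark mostly non-Merkel cells in adult oral epithelium, and they react to compression too, sometimes in large waves. The probe could pass without exciting one Merkel cell.

So I need a keratin 8 and GFP whole-mount stain first. I'll divide double-stained cells by all GFP cells, switching to areas if I can't see borders. That tells me how much of the label is Merkel. The case against this driver isn't extensive, so I'll use these mice if nearly all the label overlaps. Raising tamoxifen probably wouldn't rescue a poor result, because the extra cells may descend from Atoh1-expressing progenitors.

Meanwhile, I'll request VGLUT3-Cre;GCaMP6f, the safer choice, and stain it likewise. My revised test will require recovering transients in single 9–12 µm cell bodies, measured as change over baseline after background subtraction. If we try gingiva later, I'll count clustered cells only.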